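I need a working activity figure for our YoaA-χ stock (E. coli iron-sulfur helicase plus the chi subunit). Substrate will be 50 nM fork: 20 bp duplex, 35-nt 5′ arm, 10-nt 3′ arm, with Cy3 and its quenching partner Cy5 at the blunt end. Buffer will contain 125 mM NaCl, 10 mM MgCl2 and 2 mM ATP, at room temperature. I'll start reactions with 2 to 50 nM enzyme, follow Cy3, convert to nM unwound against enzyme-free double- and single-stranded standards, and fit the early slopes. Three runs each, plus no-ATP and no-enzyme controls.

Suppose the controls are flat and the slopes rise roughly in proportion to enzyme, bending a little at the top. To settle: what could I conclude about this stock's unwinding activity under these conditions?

The obvious reading is that the stock has ATP-dependent unwinding activity that scales with enzyme. Could the iron-sulfur cluster quench Cy3 and make the enzyme-free standards misleading? That would require much of the labelled product to carry enzyme close to the dye. However, the helicase loads on the 5′ arm, roughly 7 nm from the blunt end, and at the low doses that set the figure, DNA greatly outnumbers enzyme. Any quenching there should be slight, so the reading holds. Fit initial rate against enzyme concentration over the linear range, omitting the bend, and report nM fork unwound per minute per nM enzyme, with the three-run spread, for this substrate, buffer and temperature.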